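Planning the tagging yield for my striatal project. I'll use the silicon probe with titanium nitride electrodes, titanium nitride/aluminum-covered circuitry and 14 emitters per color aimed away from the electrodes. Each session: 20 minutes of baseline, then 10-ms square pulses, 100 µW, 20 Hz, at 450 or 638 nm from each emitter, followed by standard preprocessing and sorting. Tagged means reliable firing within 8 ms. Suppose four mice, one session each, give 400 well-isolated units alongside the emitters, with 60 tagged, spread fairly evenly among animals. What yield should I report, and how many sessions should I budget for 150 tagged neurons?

The arithmetic is simple, provided that the 60 responses are real spikes from opsin-expressing cells.

The first concern is that square pulses can produce photoelectric transients, which could mimic short-latency spikes or obscure real ones. To change the yield, these would have to survive preprocessing at spike-like amplitude and contaminate well-isolated clusters. That is a serious possibility when a fibre shines onto exposed silicon, but here the circuitry is shielded, the light is directed away from the titanium nitride sites, and the power is only 100 µW. Any residual should be small, locked to the pulse edges and similar across channels, so standard filtering and common referencing should largely remove it. Real tagged spikes are spatially localized, arrive with a delay and some jitter, and match the unit's baseline waveform.

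The second concern is synaptic activation within the 8 ms window. Local striatal connections are predominantly inhibitory, so reliable, fast excitation of untagged neighbours is unlikely, assuming that the opsin is expressed in striatal neurons and not in excitatory afferents.

Neither concern warrants discounting the count. The yield to report is 60 of 400 well-isolated units alongside the emitters, or 15%, averaging 15 tagged neurons per session across four mice. Reaching 150 should take about ten sessions in total, meaning six more, with comparable expression and placement and fresh units each time. Budgeting twelve in total gives a reasonable allowance for a weak session or failed insertion.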